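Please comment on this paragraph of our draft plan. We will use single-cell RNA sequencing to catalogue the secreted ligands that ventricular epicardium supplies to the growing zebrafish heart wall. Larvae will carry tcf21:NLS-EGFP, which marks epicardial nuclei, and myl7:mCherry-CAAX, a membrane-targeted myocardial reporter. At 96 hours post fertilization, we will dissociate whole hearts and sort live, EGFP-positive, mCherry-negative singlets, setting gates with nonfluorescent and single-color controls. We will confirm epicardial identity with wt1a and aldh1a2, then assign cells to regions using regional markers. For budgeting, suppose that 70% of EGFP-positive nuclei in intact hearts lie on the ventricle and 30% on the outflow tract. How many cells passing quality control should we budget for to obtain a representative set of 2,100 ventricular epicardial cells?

Dividing 2,100 by 0.7 gives 3,000 cells, provided that ventricular and outflow tract epicardium pass through your procedure equally well. Several steps could upset that.

Nuclear EGFP might differ in brightness between regions, but your 70% already refers to visibly labelled nuclei. Dissociation might release one region more readily, although nothing here suggests a large bias, since both populations lie on the surface. Confirming identity with wt1a and aldh1a2 should also be harmless when applied to clusters, where dropout matters little.

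The mCherry exclusion is harder to dismiss. CAAX puts the fluorophore in the myocardial membrane, against which ventricular epicardium sits closely. Pulling those layers apart can leave red membrane fragments attached to, or taken up by, perfectly good epicardial cells. Such cells would still look like live singlets. From known zebrafish anatomy, the outflow tract at this age is largely smooth muscle that lacks myl7, so its epicardium should stay comparatively clean. Your gate could therefore select against the ventricle, especially the cells most tightly attached to muscle, whose ligands you most want.

Would the controls reveal this? The EGFP-only fish have no red membrane to transfer, so they would set a boundary that excludes these cells as apparent doublets. Regional markers would show a shortfall only after sequencing, and buying more cells would restore the number without restoring the missing kinds. I consider this a substantial risk, though its size cannot be calculated from your figures.

I would rewrite the sort to collect all live, EGFP-positive singlets regardless of mCherry, leaving true myocardial doublets to be removed in ordinary quality control by their full muscle expression programme. Before committing the sequencing money, image a small sorted sample of double-positive events to see whether they are single green-nucleated cells bearing red specks, as I expect.

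With that change, budget for about 3,000 cells passing quality control, which should yield around 2,100 ventricular cells. With the mCherry-negative gate retained, no number can be trusted to give a representative set.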